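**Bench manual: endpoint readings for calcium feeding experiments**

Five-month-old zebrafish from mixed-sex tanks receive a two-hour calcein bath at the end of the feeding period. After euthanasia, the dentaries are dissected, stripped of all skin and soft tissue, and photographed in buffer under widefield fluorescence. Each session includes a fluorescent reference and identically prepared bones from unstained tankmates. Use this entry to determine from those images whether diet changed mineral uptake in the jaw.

Whole-jaw measurements are misleading when the adult epidermis is in the picture. Its breeding tubercles have dead, keratinized caps that take up calcein, lose that signal within a day when shed, and regain staining after 7–14 days. Intact jaws therefore need those structures excluded by location or depth. Our dentaries have had their skin removed, and the tubercles went with it. Measure the whole bone in the standard way.

1. **Check the acquisition settings.** Exposure, gain and magnification must match, with no saturated pixels, because clipped or differently scaled intensities cannot be compared.
2. **Use images showing the same face of each bone.** The dentary is curved, so orientation changes how much labeled surface the camera sees. Give this particular attention, as no later calculation repairs it.
3. **Code the filenames and outline the entire dentary.** Follow its anatomical edge, since a brightness threshold would omit weakly labeled bone. Coding keeps expectations from influencing the outline.
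4. **Sample background in the adjacent buffer.** Stay beyond the bone's halo so that real signal is not subtracted.
5. **Calculate F = (mean bone − mean background) / mean reference.** This puts different imaging sessions on a common scale.
6. **Subtract the average F of unstained bones from the same diet.** A dissected specimen has no prestaining image, so these controls supply the autofluorescence estimate.
7. **Average the left and right values for each fish.** The two bones are not independent samples. Omit broken specimens by a rule fixed in advance.
8. **Compare diets with tank accounted for.** Food is delivered by tank, so tankmates share more than their treatment. Record sex and body length because both can influence growth.

Report the result as calcein uptake by the dentary, with its confidence interval. No part of the cleaned bone needs to be masked.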